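Proline substitutions are supposed to hold the herpes protein gB in its starting shape for imaging, by preventing the straight helix of its final shape. They trap an open intermediate instead, probably because the closed starting shape needs that straight helix too. Whenever two properties depend on one part, an edit aimed at either may take both.

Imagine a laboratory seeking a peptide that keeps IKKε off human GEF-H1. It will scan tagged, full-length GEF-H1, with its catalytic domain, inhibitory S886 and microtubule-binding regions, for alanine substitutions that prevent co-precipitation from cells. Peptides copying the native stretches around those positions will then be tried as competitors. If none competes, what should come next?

Like the prolines, the alanines are trusted to have one effect. Where gB is pushed into an unwanted shape, GEF-H1 may be pushed into its off state. The peptides might then copy stretches that the partner never touches, and refining them would waste months.

The next step is to revisit the map. One substitution, S399A, abolishes IKKε binding by increasing phosphate attachment at faraway S886, and binding returns when S886A prevents that attachment. Retest every hit with and without S886A, alongside wild type and S886A alone, measuring bound IKKε and S886 phosphorylation per unit of GEF-H1. Give priority for new peptides to properly folded mutants that lose binding on both backgrounds.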